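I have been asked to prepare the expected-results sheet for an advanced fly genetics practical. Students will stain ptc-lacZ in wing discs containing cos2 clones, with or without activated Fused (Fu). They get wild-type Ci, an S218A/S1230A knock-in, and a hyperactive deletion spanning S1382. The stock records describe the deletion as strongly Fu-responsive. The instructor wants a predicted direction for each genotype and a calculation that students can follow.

If I simply wrote "up" beside all three, I could end up marking correct observations wrong. Only wild type earns that prediction, with roughly a doubling. Both mutants have lost Fu sites, so without Cos2 I expect a decrease or, at best, no change.

The deletion tempts me most, but I need to ask whether its strong response was recorded with Cos2 present. Cos2 probably lets Fu make use of an incomplete set of sites. Relieving inhibition does not replace the missing S1382.

I will therefore supply smo and smo cos2 clones, each with and without Fu, using dose-matched knock-ins as the only Ci. Students will divide clone intensity by that session's wild-type border intensity, calculate "with Fu minus without Fu", and test two-sided. A wild-type rise without Cos2 will verify the kinase, and full-length Ci staining will check for protein loss.

I should pilot this, since the evidence is thin and the inhibition unexplained. Before anyone writes "unresponsive", they must compare borders with and without Fu kinase activity.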